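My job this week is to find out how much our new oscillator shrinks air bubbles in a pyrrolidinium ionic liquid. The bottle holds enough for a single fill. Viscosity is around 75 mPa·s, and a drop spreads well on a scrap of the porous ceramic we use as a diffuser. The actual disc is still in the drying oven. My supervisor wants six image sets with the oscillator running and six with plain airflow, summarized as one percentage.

My instinct is to get the oscillator working and then toggle it on and off. But with a thick liquid that wets the disc, even that first tryout could cost me the baseline. Backflow probably pulls liquid into the pores, leaving later steady bubbles smaller by something like a third. I would be comparing against a shrunken control and underselling the oscillator. The change might fade in half an hour or stay until I dry the disc, and I cannot refill.

So the cell stays valved off during tuning. I will focus on plain airflow, let sizes settle and collect all six steady sets over an hour. Only then will I oscillate, match the mean outlet flow, wait for settling and collect six over another hour.

My percentage is 100 × (1 − oscillated/initial steady), using number-mean diameters, provided the gap clearly exceeds the first hour's trend carried forward. It represents one run.

This memory is not well characterized, so I will watch a final steady hour to see it for myself. Those images stay out of the baseline.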